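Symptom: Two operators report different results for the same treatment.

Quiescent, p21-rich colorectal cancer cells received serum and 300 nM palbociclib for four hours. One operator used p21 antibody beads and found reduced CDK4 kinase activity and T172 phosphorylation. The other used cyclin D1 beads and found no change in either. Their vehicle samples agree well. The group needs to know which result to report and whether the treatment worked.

The usual response is to assume that one precipitation failed and repeat it with more drug. This presumes that both antibodies recover the same complexes, which is roughly true only before treatment. Palbociclib apparently leaves phosphorylated CDK4 in p21-free cyclin complexes, and these are active once the drug washes off. Both operators may be right.

**Remedy**

1. Blot G1 whole lysates for pRb phospho-T826 and total pRb. If the ratio has fallen, keep the dose.
2. Precipitate p21, cyclin D1 and cyclin D3 from a single lysate per condition, and measure CDK4, cyclin and p21 in each.
3. Normalize activity to CDK4. On two-dimensional gels, divide the most acidic CDK4 spot by total CDK4.
4. Report every pool with its recovery. The p21 result alone is insufficient, because inhibiting CDK2 or CDK7 gives it too.

**Confirmation**

Cells kept in roscovitine during stimulation should lose cyclin-bound phosphorylation. Because redistribution is inferred from sparse evidence, also remove p21 from palbociclib-treated lysate and check that cyclin D1 beads still recover active kinase.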